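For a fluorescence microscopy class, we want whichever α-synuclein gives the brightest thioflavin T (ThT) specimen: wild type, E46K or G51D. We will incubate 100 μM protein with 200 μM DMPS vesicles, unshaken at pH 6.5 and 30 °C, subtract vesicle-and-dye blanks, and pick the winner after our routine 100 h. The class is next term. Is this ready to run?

Background from dye in the lipid is the obvious objection, and your blanks cover it. Less obvious is that candidates of different speeds face one early selection day, which eliminates those whose response is still to come. Tumor vaccine screens can lose useful antigens this way, since T cell responses to them may keep growing for weeks after the response to the carrier virus peaks.

Here you would choose wild type and throw out both brighter specimens. The mutants can linger at baseline or on temporary plateaus for 200–300 h, then reach at least 50 times its signal. Why they do so is unexplained.

Reprogram for 600 h, and choose no sooner than 400 h. Hold the wild-type plateau below 1% of detector range so that late rises stay measurable. Since steady fluorescence can conceal changing structure, check spare wells by circular dichroism and electron microscopy at 200, 400 and 600 h.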